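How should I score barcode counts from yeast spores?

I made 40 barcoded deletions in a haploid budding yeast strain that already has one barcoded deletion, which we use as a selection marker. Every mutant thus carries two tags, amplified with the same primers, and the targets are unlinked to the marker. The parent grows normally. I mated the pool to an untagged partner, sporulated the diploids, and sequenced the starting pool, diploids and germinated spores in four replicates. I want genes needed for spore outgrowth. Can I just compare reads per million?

First find out whether the marker deletion passes through the cross neutrally, which normal vegetative growth cannot tell you. If spores carrying it do poorly, its reads shrink and every target's reads per million rise.

In each replicate at each stage, calculate marker reads / (marker reads + summed target reads). You expect 50%, and the starting pools show how much scatter is ordinary. If marker-bearing spores have relative success v, the share becomes 2v/(1 + 3v), so halving their success would give 40%.

Should the share sink or turn erratic, choose another background and pilot it through germination. Score each deletion as its fraction of target reads, relative to that fraction in the input. This avoids inflation, although interactions with the marker remain, so verify hits as single deletions.

The reasoning comes from Plasmodium berghei crosses to Δnek4 males. There, Δhap2 is the preferred female donor because Δmap2 looks neutral in blood but becomes underrepresented and variable in mosquitoes. That evidence is slim and says nothing about your marker, so let your own shares decide.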